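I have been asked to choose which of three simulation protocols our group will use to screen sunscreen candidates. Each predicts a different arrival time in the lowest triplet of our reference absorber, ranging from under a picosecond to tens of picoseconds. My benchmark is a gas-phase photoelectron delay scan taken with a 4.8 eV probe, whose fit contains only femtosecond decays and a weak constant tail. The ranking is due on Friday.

The fastest protocol would win a direct comparison, but does this scan actually time arrival in T1? Ionization mostly takes the promoted electron and preserves the vacancy. If an intermediate's vacancy is deep, its cation state may be unreachable, and I could reject a protocol for correctly predicting a slow step.

So I need the configuration of every state visited, especially triplets with no low-lying singlet analogue. For each, I will find the cation state with the same vacancy, calculate the gap at the excited state's geometry, and subtract it from 4.8 eV. Anything marginal or negative may be missing from the benchmark.

If everything clears comfortably, I can rank after checking for overlapping bands. Otherwise I will compare only the detectable populations and call Friday's ranking provisional. My estimate would not prove that a hidden step exists, so I will request extreme-ultraviolet probing or transient absorption in hexane at the same pump wavelength. Hexane could reveal an intermediate accumulating, but its lifetimes cannot serve as gas-phase targets.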